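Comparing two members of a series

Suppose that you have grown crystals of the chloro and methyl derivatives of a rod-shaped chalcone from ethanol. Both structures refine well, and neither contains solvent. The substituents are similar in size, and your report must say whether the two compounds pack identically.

Two checks are needed. First, compare the common cores in XPac and inspect any shared 3-D arrangement for omitted molecules. The program can report three-dimensional similarity from alternate molecules alone, even in solvent-free crystals. Second, run Mercury's Crystal Packing Similarity with molecular differences allowed and a cluster of 20 to 30, confirming by eye that it extends past one double layer. The default 15 may cover only a double layer that stacks differently in each crystal. Call the pair isostructural only if XPac omits nothing and the entire enlarged cluster overlays.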